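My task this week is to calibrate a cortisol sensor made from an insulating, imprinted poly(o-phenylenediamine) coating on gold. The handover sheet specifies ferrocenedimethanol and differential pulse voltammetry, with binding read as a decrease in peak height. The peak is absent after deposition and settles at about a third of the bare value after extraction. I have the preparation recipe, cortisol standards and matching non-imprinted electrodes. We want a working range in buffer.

I first ask whether the emptied coating still restricts the probe. Ferrocenedimethanol becomes a poor reporter when extraction leaves a film so thin and porous that its current returns almost to the bare level. Filling the sites then changes very little. Here the extracted peak is only about a third of bare, so there is both a measurable current and a substantial barrier. I will keep the specified probe and calibrate normally.

1. I will prepare both sets of electrodes by the existing recipe, logging the bare and coated peaks. Probe concentration, buffer and pulse settings will stay constant throughout.

2. I will give both sets the established extraction and record a stable starting peak, I₀, for every electrode. Any that departs markedly from the usual recovery needs inspecting for a preparation fault.

3. I will find the incubation time by exposing separate films to a middle standard for increasing periods. The time at which the response flattens will apply to the whole series.

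4. For each measurement, I will rinse with a set volume of water, incubate in stirred cortisol solution containing no probe, rinse the same way and measure the final peak, I. Reuse has not been validated, so every replicate gets its own film.

5. I will plot S = (I₀ − I)/I₀ against log concentration, starting with 10–1000 nM and shifting that span if necessary. The non-imprinted electrodes get the full series as well, because a convincing slope can come from ordinary adsorption.

6. I will run buffer-only incubations for drift, independent spikes for recovery, and cortisone for cross-reactivity.

The working range I report will be the interval where the response is distinguishable from blanks and spikes read back acceptably. I will put the control slope beside the imprinted slope so that readers can see what imprinting contributes.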